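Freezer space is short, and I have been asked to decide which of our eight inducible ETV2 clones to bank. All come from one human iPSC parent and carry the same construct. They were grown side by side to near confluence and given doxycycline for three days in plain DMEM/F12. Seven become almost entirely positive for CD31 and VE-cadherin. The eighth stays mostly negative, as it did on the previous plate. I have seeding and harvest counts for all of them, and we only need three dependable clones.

Seven sister clones convert almost completely with the same factor, medium and handling as the weak one. That tells me these conditions let ETV2 work in this background.

I would distrust a low score if I were judging a factor under conditions that might hold it back. ETV2 in LaSR basal can reach only about a third of what it does in plain DMEM/F12, and SOX17 can look inactive unless it is replated on day 2. In those cases I'd compare media and passaging before rejecting anything. Here ETV2 is already in a favorable medium and plainly needs no passage. The shortfall belongs to one clone, perhaps through poor transgene expression, and I don't need to diagnose it to choose three others.

I'll drop the eighth. For the rest, I'll multiply the double-positive fraction by cells harvested and divide by cells seeded, then pick three with consistently good yields. Their derivatives will get our normal checks for acetylated LDL uptake, tube formation and TNF-α-induced ICAM1, and the undifferentiated stocks can go into the freezer.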